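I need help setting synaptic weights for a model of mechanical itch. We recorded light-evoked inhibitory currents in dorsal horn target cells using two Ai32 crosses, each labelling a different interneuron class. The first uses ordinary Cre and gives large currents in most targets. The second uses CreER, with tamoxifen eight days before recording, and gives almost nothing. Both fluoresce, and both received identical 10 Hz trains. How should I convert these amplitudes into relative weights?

The eight-day interval in your second cross stands out. So soon after recombination, photocurrent may be too small to trigger spikes, and your model could assign zero weight to a strong pathway. Repeat those recordings three weeks or more after induction. That timing comes from a single driver, so verify firing directly. In both crosses, measure spike probability from rest at 0.1, 2 and 10 Hz under your mapping light, since constitutive expression does not guarantee following either. Calculate weights only from responses collected at a rate both classes sustain.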